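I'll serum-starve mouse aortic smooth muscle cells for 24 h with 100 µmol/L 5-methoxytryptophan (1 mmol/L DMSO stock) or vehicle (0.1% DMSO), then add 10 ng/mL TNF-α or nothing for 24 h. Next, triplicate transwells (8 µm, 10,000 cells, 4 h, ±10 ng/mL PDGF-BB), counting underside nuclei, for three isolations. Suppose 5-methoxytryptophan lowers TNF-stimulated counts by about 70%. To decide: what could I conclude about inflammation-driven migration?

Let's start with what we count: nuclei under a membrane. To get there, a cell must be alive, attach, spread and squeeze through a pore. Anything that damages those steps lowers the count, whether or not it touches TNF signalling.

So what else is in the treated wells? Going from a 1 mmol/L stock to 100 µmol/L is a tenfold dilution, which gives us 10% DMSO. Our vehicle has 0.1%, a hundred times less. Smooth muscle cells generally tolerate 0.1%, but 10% for 24 to 48 hours without serum is likely to disrupt their membranes and cytoskeleton, detach them and kill many. Even if we load 10,000 dye-excluding cells, the survivors will probably attach and crawl poorly.

Now suppose 5-methoxytryptophan does nothing at all. We could easily still see a 70% fall, or more. We would also expect lower counts without TNF and without PDGF-BB, along with rounded cells and poor recovery at harvest. Normalising to those groups wouldn't rescue us, because injured cells may simply be unable to respond. The stock concentration could be a slip for 100 mmol/L, which would give exactly 0.1%, so we should check the preparation record.

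As written, we could conclude nothing about inflammation-driven migration, and DMSO toxicity is the likeliest explanation. We need a 100 mmol/L stock diluted 1:1,000, if it fully dissolves, or another formulation with identical, tolerated solvent in every group, ideally 0.1% and no more than roughly 0.5%. We should also check viability and attachment in the cells we load. If the reduction persists, and the TNF-induced increase shrinks while migration without TNF is largely spared, we can conclude that 5-methoxytryptophan blunts TNF-enhanced migration in these cultures.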